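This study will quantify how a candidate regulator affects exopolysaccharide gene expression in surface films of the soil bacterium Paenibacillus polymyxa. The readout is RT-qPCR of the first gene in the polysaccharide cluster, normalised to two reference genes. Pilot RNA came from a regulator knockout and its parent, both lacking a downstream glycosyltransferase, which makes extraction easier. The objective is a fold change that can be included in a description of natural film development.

Primary comparison. We will construct the knockout in a matrix-intact background and compare it with wild type. The pilot pair cannot supply this estimate, because a shared synthesis deletion may interact with the knockout, making a negligible effect appear roughly twofold. Reference genes cannot correct a real change in transcription.

Sampling. All four strains will be grown together in independent replicates, using the medium, temperature and aeration that produce films. Film and liquid will be harvested together and homogenised. We will verify RNA quality, reference stability and amplification efficiency.

Estimation. We will analyse ΔCt by two-way ANOVA. Given near-complete efficiency, the reported fold change will be 2^(−ΔΔCt) for the intact pair, with a 95% confidence interval. A narrow interval around one will mean no substantial effect.

Secondary comparison. The interaction term will test whether background changes the effect, since existing evidence covers only one reporter in another species. The deficient pair will be accepted for further work only if the interaction's interval lies within our preset margin of ±0.3 cycles. Otherwise, we will recheck strains and normalisation and retain the intact estimate.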